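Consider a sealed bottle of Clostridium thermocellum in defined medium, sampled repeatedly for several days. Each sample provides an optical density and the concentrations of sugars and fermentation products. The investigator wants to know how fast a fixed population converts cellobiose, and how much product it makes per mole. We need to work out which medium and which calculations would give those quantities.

Product accumulates only while catabolism has everything it needs, so the nutrient withheld to halt growth must be one that fermentation can spare. Nitrogen fails this test. Without it, conversion stalls after roughly a day with half the sugar remaining, conceivably because pyruvate-forming enzymes require ammonium.

Sulfur limitation lets fermentation continue. Hence we retain urea, leave out sodium sulfate, and supply a tenth of the normal cysteine, 0.01 g/L. Residual sulfur supports about one doubling, so the population is fixed only from the OD plateau onward.

Next, cellobiose can disappear either by fermentation or by release as glucose. Each mole contains two glucose units, so in molar concentrations:

F = cellobiose consumed − (glucose released)/2.

It follows that yield is product formed divided by F. The specific rate is F/(XΔt), where X is biomass concentration and Δt is elapsed time. Because the cells slow down, most sharply at 55 °C, this must be evaluated for successive intervals.

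The evidence behind these concentrations is narrow. Verify that products still rise at constant OD beyond 24 hours.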